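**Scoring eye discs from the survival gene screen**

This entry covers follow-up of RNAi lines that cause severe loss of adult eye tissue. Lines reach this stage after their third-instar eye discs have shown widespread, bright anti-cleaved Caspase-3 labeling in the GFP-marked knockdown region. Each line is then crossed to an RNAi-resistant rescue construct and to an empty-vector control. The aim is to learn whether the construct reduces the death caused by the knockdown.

Use the standard Caspase-3 stain for this job. Marker choice needs more care when measuring the baseline in normal eye discs, which this antibody can leave almost unlabeled despite a strong positive control. Here the death is strongly induced and already known to stain brightly, so that concern does not affect the comparison.

1. Raise rescue and empty-vector crosses at the same temperature, and dissect them at the same stage. Both temperature and age can alter the strength of the phenotype.
2. Fix and stain the groups together, using the antibody dilution from the initial screen. The empty-vector discs confirm that both the knockdown and the staining worked that day.
3. Add phalloidin so that you can locate the furrow and compare discs of similar maturity.
4. Set the confocal on the brightest group, avoiding saturation, and collect all stacks at those settings. Changing the gain between groups could imitate a rescue.
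5. Make maximum projections and outline the GFP-marked region with the genotypes concealed. Tissue outside that region would dilute the effect.
6. Apply one threshold that captures labeled cells throughout the series, so that a positive pixel means the same thing in every disc.
7. Divide Caspase-3-positive pixels in the outline by all pixels in it. This allows for differences in region size and yields a labeled area fraction, which is not a death rate.
8. Compare the groups using one value per disc. A clearly lower fraction with the construct supports rescue, and should be reported as reduced knockdown-induced Caspase-3 labeling.

No second marker is required for that conclusion. A separate project on death in normal discs should test anti-cleaved Dcp-1 on its own controls before calling the baseline low. Labs have mixed experience of whether it shows extra cells ahead of the furrow, and an empty stain cannot establish that no cells die.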